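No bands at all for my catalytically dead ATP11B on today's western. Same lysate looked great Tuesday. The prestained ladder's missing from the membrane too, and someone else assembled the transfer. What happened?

The transfer almost certainly failed, since a prestained ladder should show up whatever your lysate or antibodies are doing. Provided you saw the ladder in the gel, my bet is that the sandwich or leads were reversed, sending the proteins away from the membrane.

If you still have the gel and filter papers, look for the ladder and stain the gel with Coomassie:

- An empty gel, perhaps with colour on the paper on its far side from the membrane, means a reversed transfer. The membrane belongs between the gel and the positive electrode.
- A ladder still in the gel means little or no current flowed. Check the contacts, buffer and power supply, and that any tape or plastic separators were removed.
- Colour on the paper behind the membrane means the protein didn't bind, most likely because PVDF wasn't wetted. Give it 30 seconds in methanol, then equilibrate it in transfer buffer.

If the ladder is still in the gel, skip the stain and retransfer straight away. Otherwise, rerun the same lysate with Tuesday's settings, warming it as before. In most wet tanks, the gel goes towards the black side of the cassette, which faces the black electrode.

Next time, stain with Ponceau S before blocking, so a bad transfer doesn't cost you antibody and the rest of the day.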